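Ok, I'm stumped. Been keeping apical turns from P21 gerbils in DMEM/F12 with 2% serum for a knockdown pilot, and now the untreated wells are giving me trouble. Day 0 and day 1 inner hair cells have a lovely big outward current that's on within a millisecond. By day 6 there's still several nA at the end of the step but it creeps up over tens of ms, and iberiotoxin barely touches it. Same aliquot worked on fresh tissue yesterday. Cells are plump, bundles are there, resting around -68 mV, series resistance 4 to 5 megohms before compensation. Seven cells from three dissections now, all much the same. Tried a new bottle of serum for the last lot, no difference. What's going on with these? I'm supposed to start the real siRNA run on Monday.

Your cells have most likely lost their fast BK current, leaving the slower delayed rectifier. The roughly 1 mM calcium in DMEM/F12 closes most resting transducer channels, removing a depolarising current that keeps these cells mature, and BK goes by about day 5. That fits the kinetics and weak iberiotoxin effect, and your checks argue against bad toxin, poor access or a serum batch. Resting potential can stay normal because an immature inward rectifier returns. Look for it with hyperpolarising steps from -64 mV, without leak subtraction.

Less likely, BK is still there but has lost its coupling to calcium or shifted its activation range. On your next day 6 cells, step to strongly positive voltages, measure at 1 to 2 ms and try 1 to 10 µM paxilline, which also blocks iberiotoxin-resistant BK. Stain for BKα alongside fresh tissue. Losing the puncta at the cell neck would support channel loss, while intact puncta would point to altered gating.

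I'd hold off on Monday's full run if your readout involves BK, voltage responses or a mature phenotype. Use those preparations to compare your medium with one buffered from day 0 to about 40 µM free calcium (roughly 2.2 mM HEDTA, but check for your medium). Protection may be partial, so compare BK through day 6 with fresh tissue. Adding 40 mM potassium instead helps less. In parallel wells, measure knockdown with scrambled and targeting siRNA. If the protein falls while the fast current remains, use that window with day-matched controls, though 48 to 72 hours may be too short for a stable protein.

If there's no overlap even in low calcium, move to in vivo delivery, such as AAV-shRNA, followed by acute recordings.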